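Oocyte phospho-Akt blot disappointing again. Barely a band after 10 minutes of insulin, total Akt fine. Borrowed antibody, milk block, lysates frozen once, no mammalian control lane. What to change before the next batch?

Change the detection conditions first, and add a positive control. Block and dilute the antibody in 5% BSA in TBST, since milk can weaken some phospho-antibody signals. Use fresh primary, typically 1:1,000 overnight at 4 °C, and check that it recognizes the Xenopus site. For the control, run serum-starved HEK or similar cells with and without 100 nM insulin for 10 minutes.

The next suspect is phosphate loss during lysis, which leaves total Akt looking fine. Use 10 to 20 µl of ice-cold buffer per oocyte with protease inhibitors, 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 1 mM orthovanadate. Pool ten oocytes, spin cold for 10 minutes, take the clear layer between lipid and yolk, and heat it in sample buffer before freezing. Load one to two oocytes per lane. A single freeze is unlikely to be the problem if inhibitors were present.

The stimulus may also be weak, because insulin acts mainly through the oocyte's IGF-1 receptor and 10 minutes can be early at room temperature. Let cells recover at least overnight after collagenase, then try 1 µM insulin for 0, 10, 30 and 60 minutes, plus 100 nM IGF-1 for 30 minutes. Add a 30-minute pair with and without insulin in ND96 with its KCl replaced by NaCl, since removing K⁺ strengthens oocyte insulin responses and may improve the band.

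Before spending new oocytes, rerun your leftover lysate beside the mammalian pair using BSA. If the stimulated control is blank, replace the antibody or detection reagents. If your oocyte band appears, the blotting conditions were responsible. If only the mammalian lane works, move on to the fresh lysates and time course, where a response to IGF-1 alone points to inadequate insulin stimulation.

Should both hormones fail, express human insulin receptor, about 5 ng of cRNA for two to three days, and try an antibody with documented Xenopus reactivity.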